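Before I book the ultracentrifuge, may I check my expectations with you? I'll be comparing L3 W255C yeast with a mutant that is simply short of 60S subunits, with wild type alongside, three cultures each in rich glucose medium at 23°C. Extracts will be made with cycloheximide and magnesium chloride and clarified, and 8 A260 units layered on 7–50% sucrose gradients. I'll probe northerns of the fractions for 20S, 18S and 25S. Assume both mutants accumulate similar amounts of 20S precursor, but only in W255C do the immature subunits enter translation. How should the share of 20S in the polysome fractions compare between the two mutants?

The 20S precursor sits in immature 40S particles, so its position depends on what those particles join. In the mutant that is merely short of 60S, they accumulate but stay out of translation, leaving most of the signal around the 40S peak, perhaps with some in 80S-like complexes. In W255C, on your assumption, they join 60S subunits on mRNA, and cycloheximide and magnesium should hold them there during the run.

Could heavy 20S just be aggregated material? To mislead you, it would have to survive clarification and form preferentially in W255C. Both mutants have similar amounts of precursor and get the same handling, so the 60S-deficient strain already shows how much background sedimentation to expect. Your 18S and 25S probes will also show whether the signal follows the ribosomes. I don't see aggregation changing this comparison.

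For each gradient, I'd divide the 20S in the polysome fractions by the 20S summed over all fractions. Do the same for 18S, since a shortage of 60S reduces polysomes and produces half-mers, and that tells you how much translation each strain has. Wild type should give only a faint 20S signal, mostly near 40S.

So the polysomal share of 20S should be clearly higher in W255C, tracking the polysome peaks, and close to background in the other mutant, even though their total 20S is similar.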